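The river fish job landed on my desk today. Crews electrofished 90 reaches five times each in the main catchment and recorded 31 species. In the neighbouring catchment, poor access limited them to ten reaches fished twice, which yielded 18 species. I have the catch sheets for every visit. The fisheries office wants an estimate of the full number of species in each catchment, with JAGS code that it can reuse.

The natural approach would be to fit each catchment with a data-augmented occupancy model and trust whichever has the better R-hat. That could lead me to favour the weaker answer. With JAGS and Beta(0.001, 1) on inclusion, an almost complete inventory is the likeliest to push richness R-hat past 1.5 or to infinity, because its inclusion indicators change so seldom.

I'll work in this order.

First I need pilots. I'll pad each table with never-caught species, let presence follow Bernoulli(wψ) for indicator w and occupancy ψ, and monitor N = Σw. To discourage absurdly high intervals, I'll use that beta prior and normal priors of SD 2.25 on the logit community means.

Next comes the deciding calculation. For S reaches, J visits and detection probability p, a species goes unrecorded with probability [1 − ψ(1 − (1 − p)^J)]^S. I'll average this across each pilot's community distributions.

The main catchment may come out near zero. In that case, extra computing time is no assured remedy. I'll initialise the indicators differently across chains, look for traces parked at 31, and judge the hyperparameters by their own diagnostics. If N keeps sticking, I'll say so beside the number. I shouldn't assume this behaviour carries over to another sampler or parameterization.

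The neighbour may be above 15–20% missed. Its chains could agree nicely on a broad estimate that is too high, so I would present it only as a sign of a possibly unfinished inventory.

For both, I'll check the ceiling M. At least 99% of draws should fall below M − 0.1(M − smallest sampled N), or I need more padding. A known regional fish pool would also serve as a cap.

Then I'll try other priors and predictors such as stream width, whose omission might make N confidently low. I'll also look at the tail of hard-to-catch species, as exaggerating it raises N and understating it lowers N. Nothing rules out fish our gear almost never catches.

For later questions that don't need N, I'll supply a quicker fixed-list version.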